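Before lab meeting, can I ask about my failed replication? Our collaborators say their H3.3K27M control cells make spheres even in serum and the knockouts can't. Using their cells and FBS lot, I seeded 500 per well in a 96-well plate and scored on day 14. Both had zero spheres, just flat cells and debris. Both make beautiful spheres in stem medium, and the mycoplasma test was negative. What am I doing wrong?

You probably scored too early, with too few cells. In serum, H3K27M controls also flatten and die back, and floating spheres may only re-emerge after two to three weeks. Fewer than 1% of cells may manage this, so a well of 500 can have none. Timing varies by line, so check your collaborators' protocol.

- Ask for their scoring day, photographs and size cutoff, since they may count attached clusters.
- They may seed more densely or start with small spheres.
- Check whether they use ultra-low attachment or poly-HEMA coated plates, and match theirs.
- Their serum medium may differ. Adding FBS to complete stem medium is very different from using DMEM with 10% FBS, so ask about percentage, B27, EGF and FGF.

Unless their protocol differs, seed both genotypes at one million cells per uncoated T25 in DMEM/F-12 with 10% FBS, without B27 or growth factors, and include stem medium controls. Change half the medium twice weekly, returning floating cells. Image on day 1 and weekly, then count floating spheres at weeks four to five, in three independent experiments. Anything that looks like a sphere on day 1 is an aggregate. Harvest spheres and adherent cells separately for RNA or protein, because adherent controls can silence the target and resemble knockouts.

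If their exact protocol still fails, compare genotypes by limiting dilution in stem medium, which can reveal differences that healthy bulk cultures hide. At lab meeting, say that the positive control hadn't formed spheres in serum by day 14, so the knockout claim remains untested until you run it longer with more cells.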